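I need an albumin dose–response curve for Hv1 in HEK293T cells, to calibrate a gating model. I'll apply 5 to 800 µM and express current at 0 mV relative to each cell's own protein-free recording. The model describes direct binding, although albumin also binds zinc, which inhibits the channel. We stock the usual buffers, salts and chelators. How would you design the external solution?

Uneven expression is the usual worry, but normalizing within each cell deals with it.

That does make every point depend on the zero-dose solution. Anything added there to tidy up the experiment may also push the readout, and if it pushes the way the treatment does, the measured effect shrinks. Pharmacologists see this with the "inactive" analogue CLR03, which can sicken control cells and make a real inhibitor look weak.

Your temptation will be to remove zinc with EGTA or EDTA. At 1 mM, either shifts activation about −40 mV in these cells, probably by favouring the same activated state as albumin. Your curve would start near its ceiling, and the model would assign albumin little or no efficacy.

Build the curve without chelator or added divalent ions. Use 100 mM HEPES, 100 mM NaCl and 10 mM glucose, bringing every dose to pH 7.5, and expect a half-maximal effect near 75 µM. Address zinc separately by repeating the curve on H140A, whose zinc affinity is about thirtyfold lower. A similar curve would argue against metal removal. Verify association by FRET before interpreting your fit as binding.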